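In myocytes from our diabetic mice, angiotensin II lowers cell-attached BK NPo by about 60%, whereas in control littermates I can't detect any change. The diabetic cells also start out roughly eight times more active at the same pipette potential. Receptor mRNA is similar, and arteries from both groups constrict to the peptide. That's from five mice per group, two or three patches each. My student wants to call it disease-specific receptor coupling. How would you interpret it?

You have evidence that angiotensin II inhibits BK in diabetic cells, but you can't yet say that it doesn't in controls. The eightfold baseline difference could explain the contrast by itself. I'd consider three explanations, in this order:

1. The controls are too quiet to show inhibition. With only a few bursts per recording, a 60% fall disappears into sampling noise. Count their openings and calculate a confidence interval for the fractional change. If it includes a 60% reduction, the control result is inconclusive.
2. The channels are experiencing different voltages or calcium levels. In physiological saline, equal pipette potentials don't give equal patch potentials, and diabetic cells may be depolarized or have more calcium beneath the membrane. Angiotensin II could then suppress calcium-driven activity, for example by depleting stores, that controls scarcely have. It also raises calcium, which opens BK and could cancel a real inhibition in controls.
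3. The signalling really differs, perhaps through greater PKC activity. Similar mRNA says little about coupling, and constriction shows that both groups have working receptors without showing that either links them to BK.

The quickest first experiment is to match baseline activity. Use a 140 mM potassium bath to bring resting potentials near zero, with 1 µM nifedipine to limit calcium entry, then adjust each patch to an NPo of about 0.1 to 0.3. Record three to five minutes before and during a single application, since the response desensitizes, and interleave vehicle controls. Sample one common voltage too. Afterwards, excise into known calcium concentrations to compare sensitivity and count channels.

If controls still show nothing, calcium released from stores may be masking inhibition. Repeat in both groups with 1 µM ionomycin in 1.8 mM calcium, adding the peptide once activity plateaus, and confirm by imaging that calcium rises no further. Hold calcium high rather than chelating it, since the inhibitory pathway may need it.

Test the interaction between diabetes and treatment on log NPo, with patches nested within mice. Significance in one group but not the other doesn't establish a difference.

If controls respond equally in either test, the coupling is shared and the raised baseline is your finding. If they remain convincingly unresponsive in both while diabetic cells respond, your student has a case worth pursuing with losartan and a PKC inhibitor. For now, I'd write that "angiotensin II reduced the elevated BK activity of diabetic myocytes."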